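Whatever we attach to a working part of a cell may change how it works, even while the cell looks healthy.

Yeast researchers follow clumps of the prion protein Sup35 with a tagged fragment of it. One mutation enlarges the clumps, but add the tracer and that difference vanishes, possibly because the fragment attracts the chaperones that break clumps apart.

Microscopists mark secretion from blood vessel cells with an antibody, which traps the cargo at its exit. Disrupt actin as well, and granules fuse into one another far more often, probably because membrane retrieval stalls. The actin drug gets undeserved credit. In both cases, every group carries an active label.

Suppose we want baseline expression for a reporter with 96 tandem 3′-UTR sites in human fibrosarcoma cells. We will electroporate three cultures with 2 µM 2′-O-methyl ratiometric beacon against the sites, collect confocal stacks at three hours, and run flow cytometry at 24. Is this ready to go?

The beacon sits on a functioning transcript, as the tracer sits in the clump and the antibody on the cargo. Those examples can't tell us the direction of error. That is a fact about this system: expression rises, probably because the RNA is stabilised, so our next-day baseline would be too high.

Change the dose first. In this line, 1.6 µM or more raises both mRNA and protein, whereas 0.4–0.8 µM detects transcripts just as well with no noticeable rise. Titrate against single-molecule FISH at five hours and choose the bottom of the plateau. Then test expression separately, by RT-qPCR and flow cytometry at three and 24 hours, against cells electroporated without beacon.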